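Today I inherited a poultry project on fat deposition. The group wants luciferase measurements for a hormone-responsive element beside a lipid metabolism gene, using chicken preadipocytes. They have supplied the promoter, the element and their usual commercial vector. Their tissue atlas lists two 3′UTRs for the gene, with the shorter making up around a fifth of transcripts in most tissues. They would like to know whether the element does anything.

That scarce short form makes me suspect a weak proximal polyadenylation site. If the element helps cleavage there, the vector's SV40 site would hide the benefit by processing nearly everything anyway. I don't know whether this happens in chickens, and the evidence elsewhere is slim, so I need to test both endings.

All four plasmids get the chicken promoter. A is SV40 alone, B adds the element, C substitutes the proximal site for SV40, and D adds the element to C. I'll take only about 100 base pairs, preserving the processing signals on both sides, to avoid importing stability effects.

With equimolar transfections and normalized readings, B/A gives me transcription and (D/B)/(C/A) gives me processing. I also want D/C, in case B has merely dropped.

If processing looks better, I'll look for less read-through from linearized plasmids and check decay and start sites. Then I'll disrupt the native element and measure long-isoform and total mRNA with and without hormone. The isoforms could shift while total message and protein barely move.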